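A biochemist would naturally assume that joining an enzyme to a fluorescent oxidation sensor leaves its calibration intact, since catalysts don't move equilibria. Yet attaching glutaredoxin to roGFP2 shifts the voltage at which it is half oxidized, possibly by straining the protein. Borrowing the free sensor's value makes cells seem too oxidizing.

In general, a constant belongs to the form in which it was measured, and lending it to another form conceals their difference.

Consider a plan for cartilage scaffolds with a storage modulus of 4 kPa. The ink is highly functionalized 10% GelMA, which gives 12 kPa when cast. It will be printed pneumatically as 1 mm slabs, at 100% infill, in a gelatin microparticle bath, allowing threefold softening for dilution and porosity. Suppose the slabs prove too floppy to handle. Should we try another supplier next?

Here too, a value from one form is assigned to another, and so the forecast will resemble its source too closely. The casting corresponds to the free sensor, and the print to the fusion. Infill describes only the nozzle's path, and bath particles probably lodge in the ink and melt out as pores. Blaming the supplier could waste months on the lesser variable.

The analogy cannot supply the size of the error, which here is large. Bath-printed GelMA can be more than 16 times softer than cast, with twice the swelling, outweighing differences in supplier or functionalization. Provisionally divide by 15–20, giving 0.6–0.8 kPa. Next, remove the bath and measure the prints beside castings of the same ink, at 37 °C, 1% strain and 0.1 rad/s, across three print batches. If the gap is confirmed, reconsider the fabrication route before changing supplier.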